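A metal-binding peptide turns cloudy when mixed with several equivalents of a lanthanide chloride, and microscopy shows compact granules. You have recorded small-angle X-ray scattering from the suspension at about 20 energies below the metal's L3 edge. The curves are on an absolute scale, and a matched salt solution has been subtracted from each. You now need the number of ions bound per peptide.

Fit the granules as spheres containing a peptide–metal complex, a separate lanthanide chloride phase and water, and take the ratio from the complex alone. Granules can accumulate salt beyond what the blank removes. A homogeneous peptide–metal sphere counts all of that as bound and can overestimate binding roughly tenfold. Adding chloride to balance its charge still leaves every ion assigned to the peptide.

1. At each q, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R, using the metal's anomalous corrections f′ and f″. Confirm that I_R ≥ I_C²/I_S.

2. Give peptide·Lnₓ (phase 1) and LnCl₃ (phase 2) their own mass densities dᵢ and volume fractions φᵢ. Water fills the remainder.

3. Calculate nᵢ = φᵢdᵢN_A/Mᵢ in Å⁻³, where Mᵢ is formula mass. With Zᵢ electrons per formula, the contrast is Δρ = n₁Z₁ + n₂Z₂ − 0.334(φ₁ + φ₂), and the metal density is n_Ln = xn₁ + n₂.

4. Fit I_S = Δρ²P, I_C = Δρ·n_Ln·P and I_R = n_Ln²P together. In P = rₑ²N⟨V²F²⟩, rₑ is the classical electron radius, N the particle concentration, V the sphere volume and F its normalized amplitude, averaged over lognormal radii. Vary x, N, both densities, both fractions, mean radius and width.

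5. Report x, since n_Ln/n₁ includes salt.

6. Map chi-squared against x, refitting everything else within plausible bounds. The phases share a form factor, so scattering cannot uniquely divide the metal between them. State how the bounds affect x.

7. Check that x times the aggregated peptide concentration does not exceed the metal added.

8. Pellet, wash and redisperse the granules, then measure metal by ICP-OES and peptide by ultraviolet absorbance. Prefer this ratio if x is poorly constrained, or if absorption prevents measurement at an edge below roughly 7 keV.

The salt phase is inferred, and support comes from a single peptide, so do the pellet check on yours.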